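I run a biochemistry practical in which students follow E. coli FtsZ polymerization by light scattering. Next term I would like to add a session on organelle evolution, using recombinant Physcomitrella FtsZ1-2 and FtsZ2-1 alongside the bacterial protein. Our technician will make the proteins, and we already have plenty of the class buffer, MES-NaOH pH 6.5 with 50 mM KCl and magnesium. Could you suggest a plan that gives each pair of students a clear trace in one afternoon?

Sharing one buffer across the class is the natural choice, but both moss proteins aggregate at acidic and neutral pH, so students would record scattering from clumps. Adding KCl also precipitates them, and sodium inhibits their activity.

Keep your class buffer for E. coli FtsZ only. Have the technician handle the moss proteins from lysis onward in 25–50 mM glycine-KOH pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, removing the tags with 0.5 mM GDP present.

For the session, supply a sodium-free buffer of **37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Each pair should bring 7.5 µM protein to 25 °C, add 5 mM GTP and record at 350 nm, leaving a second cuvette without GTP. They should expect a lag, then a rise that does not reverse within ten minutes.

The recipe has had little testing, so rehearse it and verify filaments by negative staining beforehand. Tell students that rate differences between species could reflect the buffers as well as evolution.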